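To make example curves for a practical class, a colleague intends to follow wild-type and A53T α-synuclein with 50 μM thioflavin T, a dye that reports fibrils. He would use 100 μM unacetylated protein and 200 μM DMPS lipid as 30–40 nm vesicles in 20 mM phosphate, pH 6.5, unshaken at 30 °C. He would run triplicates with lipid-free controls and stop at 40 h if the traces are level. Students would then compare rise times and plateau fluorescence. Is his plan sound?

Yes, the plan is sound. Stopping at the first plateau causes trouble in this assay when the plate contains a variant that surges late. E46K and G51D, for instance, look weaker than wild type at 100 h and are around 50 or more times as bright by 400 h. H50Q also overtakes wild type after a slow start. Ranking those proteins, or untested ones, by eventual signal calls for a 400 h run with a late-rising positive control.

His plate contains only wild type and A53T. At exactly these concentrations, and with this lipid, buffer and temperature, both level off within a day. A 40 h recording therefore covers the rise and a good stretch of the plateau, which are the two things the students will compare. The fibrils of both proteins go on changing afterward, but the exercise concerns the dye kinetics, and those are captured by then.

He needs neither an extra variant nor a longer booking. He should stop at 40 h and give the curves to the class.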